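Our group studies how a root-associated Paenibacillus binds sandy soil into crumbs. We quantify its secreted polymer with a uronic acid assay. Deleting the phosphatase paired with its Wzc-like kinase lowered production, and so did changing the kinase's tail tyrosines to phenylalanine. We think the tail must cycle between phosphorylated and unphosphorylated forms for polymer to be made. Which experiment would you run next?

Your two mutants may represent the same state. Extra phosphate and missing tyrosine hydroxyls can each disrupt tail contacts between kinase subunits, so both losses could reflect simple inhibition by phosphorylation.

Retain the normal tail and mutate the catalytic Walker A lysine to alanine, once in the parent and once in your phosphatase deletion. Repeat the assay. If both new strains make similarly abundant polymer, above the parent, phosphorylation inhibits production and cycling is unnecessary. If both make little, cycling remains possible, although kinase loss or impaired nucleotide binding could also be responsible.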